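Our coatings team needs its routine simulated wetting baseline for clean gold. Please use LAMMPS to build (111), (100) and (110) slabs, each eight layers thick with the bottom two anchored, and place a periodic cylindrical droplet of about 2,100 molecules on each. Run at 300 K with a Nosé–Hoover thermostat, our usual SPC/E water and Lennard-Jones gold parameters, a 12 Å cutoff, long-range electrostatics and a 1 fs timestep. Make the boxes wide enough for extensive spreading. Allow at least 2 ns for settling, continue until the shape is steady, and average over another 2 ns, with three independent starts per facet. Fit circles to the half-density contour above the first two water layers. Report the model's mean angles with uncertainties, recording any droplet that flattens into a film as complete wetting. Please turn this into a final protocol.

Clean gold attracts water strongly, so I expect low angles or films, although that depends on our Lennard-Jones parameters. The first thing I question is whether there is enough water. Two adsorbed layers hold roughly 20 molecules per square nanometer, so spreading over about 100 square nanometers could consume the entire droplet. A much larger drop might retain a shallow cap where this one leaves nothing to fit. However, with an axis around 3 nm long, a cap of ten degrees would still stand over a nanometer high. The ambiguity is therefore mostly confined to nearly zero angles, and the rule for films avoids fitting a meaningless circle.

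A narrow box could let water meet its periodic image and form a film prematurely, but the generous width covers that. Slow spreading could inflate the angle, especially across the (110) grooves, but settling continues until the shape is steady, and independent starts should help reveal pinning. The cylinder largely removes line tension effects, and evaporation at 300 K will take very few molecules. The cutoff affects adhesion, but it is part of the model whose baseline we want.

I will run the protocol as specified. In LAMMPS, build eight-layer (111), (100) and (110) slabs with the bottom two layers anchored, each in a wide box with a periodic cylinder of about 2,100 SPC/E molecules. Use our usual gold parameters, a 12 Å cutoff, long-range electrostatics, a 1 fs timestep and a Nosé–Hoover thermostat at 300 K. For three independent starts per facet, settle for at least 2 ns and until the shape is steady, then average over another 2 ns. Fit circles to the half-density contour above the first two water layers, and report each facet's mean angle with its uncertainty across starts, recording any film as complete wetting for this model.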